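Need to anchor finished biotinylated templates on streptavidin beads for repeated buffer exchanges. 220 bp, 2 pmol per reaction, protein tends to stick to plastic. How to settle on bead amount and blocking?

I would start with 40 µg of 1 µm magnetic streptavidin beads per reaction, which is 4 µl of a 10 mg/ml stock, and block with BSA and Tween 20. Your 2 pmol is about 0.3 µg of DNA, and such beads typically bind around 10 to 20 µg of duplex per mg. Go by that figure, because the quoted capacity for free biotin is much higher.

To settle the amount, titrate 10, 20, 40 and 80 µg against 2 pmol of template. Wash the beads, then bind for 20 to 30 minutes with rotation in 10 mM Tris pH 7.5, 1 M NaCl, 0.5 mM EDTA and 0.02% Tween 20. Run the supernatants beside the input on a gel, and take the smallest amount that captures over 90% and gives a manageable pellet, since extra beads add surface for protein to stick to. If capture plateaus early, suspect unbiotinylated template. If it needs far more beads than expected, suspect leftover biotinylated primer.

After binding, wash into reaction buffer and block for 30 minutes with 1 mg/ml nuclease-free BSA. Use low-binding tubes, and keep 0.1 mg/ml BSA and 0.02% Tween 20 in every subsequent buffer. For each exchange, allow about a minute on the magnet and resuspend gently in 100 to 200 µl without letting the pellet dry. Moving the beads to a fresh tube at the last wash leaves wall-bound protein behind.

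Then run a mock experiment with your full number of exchanges, comparing DNA beads, bare beads and an empty tube. Check both protein background and DNA retention. If the tube is the problem, raise Tween to 0.05%. If the beads are, try more salt, biotin-free casein or a different bead surface. Avoid milk, which contains biotin, and carrier DNA if your protein binds DNA nonspecifically.

Load one batch for the whole day and split it, which gives more consistent reactions than pipetting tiny bead volumes separately.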